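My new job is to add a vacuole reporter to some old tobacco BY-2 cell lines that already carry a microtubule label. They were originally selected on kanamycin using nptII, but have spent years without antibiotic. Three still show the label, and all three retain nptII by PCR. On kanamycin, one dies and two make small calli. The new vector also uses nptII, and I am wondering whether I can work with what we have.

I need a line whose old marker is completely silent, even if its DNA remains. The two that make calli are out, because their untransformed cells would pass as transformants. For the third, I'll require no nptII transcript by RT-PCR, checked against actin and resistant cells. Mock-transformed cells must also flourish without kanamycin and yield no calli on it. Then I'll try the vector at our normal dose and genotype the survivors. Fresh nptII can work in fully silenced Phytophthora sojae, but that doesn't establish it for tobacco, so I'll start small.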